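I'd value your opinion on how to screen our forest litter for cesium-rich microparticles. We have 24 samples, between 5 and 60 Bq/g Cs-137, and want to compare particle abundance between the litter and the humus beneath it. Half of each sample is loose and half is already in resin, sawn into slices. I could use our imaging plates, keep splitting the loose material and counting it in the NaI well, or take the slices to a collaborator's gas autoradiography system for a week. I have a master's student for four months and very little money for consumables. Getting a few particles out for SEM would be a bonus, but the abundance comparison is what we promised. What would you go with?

I'd use your imaging plates on the loose material, since they're cheap and can cover all 24 samples with replicates.

- Spread weighed, dried portions of about 1 g thinly in sealed bags. Try 24 hours in the dark with a Cs-137 reference, then fix the exposure, scan delay and activity cutoff using your most active samples.
- Compare particles per dry gram and their share of total Cs-137. Add portions if particles are scarce, since 25 particles still means 20% counting uncertainty.
- Save NaI splitting for isolating a few of the hottest for SEM. Keep the material immobile and mark bag positions so you can find them.

I'd use the gas system only if particle position within the layers becomes important, since slices sample little mass. In that case, polish them below about 100 µm first, as air pockets in thicker slices can give false spots in that detector.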